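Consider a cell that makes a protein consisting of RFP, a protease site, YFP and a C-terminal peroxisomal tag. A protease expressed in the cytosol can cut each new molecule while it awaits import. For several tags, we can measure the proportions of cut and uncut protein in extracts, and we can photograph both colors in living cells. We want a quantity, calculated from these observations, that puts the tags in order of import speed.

Let f be the fraction imported before cleavage. At a fixed protease level, faster import raises f.

A blot measures roughly fs, where s is the share of imported molecules that remain uncut. Reading this as f assumes s = 1. However, peroxisomes accept folded proteins with their partners, so protease probably enters too, although this is inferred. A small s pushes every tag toward the same faint intact band. You can check by comparing the intact fraction with f as derived below.

Early cleavage strands RFP in the cytosol, whereas late cleavage leaves it inside. The peroxisomal share of RFP is therefore f, regardless of s.

Let peroxisomes occupy a share v of the cell, and treat the remainder as cytosol. Locate them by YFP, and measure background-subtracted mean RFP brightness inside, P, and outside, C. Since brightness approximates concentration, the amounts are proportional to Pv and C(1 − v). Writing B = P/C gives

f = Bv/(Bv + 1 − v).

For glucose-grown yeast, v is about 0.0085. Diffraction makes f approximate, but tags sharing v and protease level keep their order.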